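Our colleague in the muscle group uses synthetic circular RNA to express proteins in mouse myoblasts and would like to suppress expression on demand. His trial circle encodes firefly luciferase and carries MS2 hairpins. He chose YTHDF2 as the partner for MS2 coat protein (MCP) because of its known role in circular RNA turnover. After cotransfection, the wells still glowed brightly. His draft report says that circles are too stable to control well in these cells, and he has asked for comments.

The conclusion is premature because he has not tried the strongest candidates. Tethered CNOT7 and DCP1A can each reduce output from a synthetic circle by over 90%. They are easily overlooked because they normally help remove tails and caps, which circles lack. Yet inactive CNOT7 still represses, while the decapping enzyme DCP2 appears ineffective, so measured activity should decide. YTHDF2 gives only about 40% repression, although that figure applies to plasmid-derived circles.

He should repeat the work as follows.

1. Make MCP fusions of CNOT7 and DCP1A, with Flag-MCP as the neutral control. Keep TOB2, CNOT2, CNOT4 and ZC3HAV1 in reserve, since their support comes from plasmid reporters.
2. Deliver the effectors as capped, tailed mRNA. Treat the circles with RNase R and check them by electrophoresis, because digestion only enriches them. Avoid a plasmid stand-in, where effectors could act on splicing or the linear precursor.
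3. Seed 20,000 cells per well of a 96-well plate. The next day, transfect 75 ng of effector mRNA, 12.5 ng of firefly circle and 12.5 ng of hairpin-free Renilla circle.
4. At 48 hours, divide firefly/Renilla with the effector by firefly/Renilla with Flag-MCP. Look for about 0.1 or less, then determine onset and the lowest effective dose.
5. Confirm that a firefly circle without hairpins escapes repression and that raw Renilla stays steady.
6. Run junction-spanning RT-qPCR before claiming decay. Unchanged RNA with less protein suggests translational repression, although RNA trapped in endosomes can hide decay. Use CNOT7 D40A to test dependence on catalysis, never as a negative control.

The expectation rests on one luciferase system, and it needs testing in mouse myoblasts with his IRES and hairpin positions. Even a good result would not establish complete shutoff.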